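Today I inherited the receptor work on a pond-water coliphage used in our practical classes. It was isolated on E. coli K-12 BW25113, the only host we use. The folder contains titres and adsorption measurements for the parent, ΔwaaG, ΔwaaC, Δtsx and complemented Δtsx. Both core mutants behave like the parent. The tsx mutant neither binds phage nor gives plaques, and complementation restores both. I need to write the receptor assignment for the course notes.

Can I take the sensitive core mutants at face value? They can mislead when the parent carries O-antigen, because shortening the core strips that layer away and may expose a protein route the parent never offers. With such a host, I would want a side-branch deletion that preserved the O-antigen.

BW25113 is a K-12 strain, however, and already makes no O-antigen. These deletions had no such covering to remove. The parent is itself a rough strain with a complete core, so it is the right reference, and I have no need for extra strains.

I will do the ordinary analysis. For plating efficiency, I divide each mutant's titre by the parent's. For the fraction adsorbed, I use 1 − (supernatant titre / cell-free control titre). Both measurements say that the sugars removed are dispensable, while the knockout and its rescue show that attachment needs Tsx.

I will list Tsx as the receptor on BW25113 and state that infection does not require the core sugars missing from these mutants.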